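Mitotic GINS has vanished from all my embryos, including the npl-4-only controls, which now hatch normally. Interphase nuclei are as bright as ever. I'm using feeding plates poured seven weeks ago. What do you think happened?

Your npl-4 RNAi has most likely stopped working because the plates are too old. Effective knockdown kills embryos, so normal hatching is the giveaway. With NPL-4 present, CMG is unloaded before metaphase and there is no GINS to see on the chromosomes. The bright interphase nuclei show that your reporter and microscope are fine.

IPTG and ampicillin both deteriorate in stored plates. Pour fresh ones with 1 mM IPTG and 25 to 50 µg/ml carbenicillin, keep them dark at 4°C, and use them within about two weeks. Restreak the npl-4 clone from the freezer too, since old bacterial stocks are the next likeliest cause. Seed from a fresh culture, induce overnight at room temperature, and feed L4s for your usual time.

Before repeating the whole experiment, put the same npl-4 culture on old and new plates, alongside empty vector. Dead eggs and restored mitotic GINS on only the new plates would confirm the cause. If both work, your previous bacteria were probably at fault. If neither does, sequence the insert and retransform it into HT115, with dsRNA injection as your fallback.

Treat any double knockdowns from this batch as uninterpretable, and in future check a spare npl-4 plate for dead eggs before imaging.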